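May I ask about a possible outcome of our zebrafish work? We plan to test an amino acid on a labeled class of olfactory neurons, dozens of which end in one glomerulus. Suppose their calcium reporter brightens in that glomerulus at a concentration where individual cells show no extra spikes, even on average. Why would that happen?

Imaging converging terminals can reveal responses that averaged recordings miss. This is known in fly olfaction, on thin evidence, and may apply to your fish. Pooling across axons is the probable reason, but calcium amplification or differences in genotype or preparation remain possible.

Treat your spike null as an upper bound. Keep spike dose-response curves for judging treatments, since calcium can depart from firing. Compare both methods in one line, using vehicle and three or four near-threshold concentrations, with matched delivery and trial counts and preset windows. Choose imaging for detection only if it resolves weaker stimuli.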